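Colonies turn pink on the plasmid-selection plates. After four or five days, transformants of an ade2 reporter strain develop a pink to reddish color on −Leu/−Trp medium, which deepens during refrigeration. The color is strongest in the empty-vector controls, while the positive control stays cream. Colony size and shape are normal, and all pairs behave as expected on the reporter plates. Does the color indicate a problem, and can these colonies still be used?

The color is normal, and the colonies are fine to use. Cells with an ade2 mutation accumulate a red pigment as the adenine in the plate runs low, and it typically deepens with age and refrigeration. Your positive control stays cream because the interaction switches on the ADE2 reporter and restores the pathway, while the empty-vector controls leave it off. The pattern therefore agrees with your reporter plates.

Pick colonies as usual, ideally within a week or two, and restreak older or very red ones on fresh −Leu/−Trp before an assay. For anything you want to keep, freeze a fresh culture in 15 to 25% glycerol at −80°C. Keep scoring interactions by growth on the reporter plates, since color is only a rough guide and weak interactors can stay pink.

If you'd like paler colonies and better growth in liquid, raise the adenine in your −Leu/−Trp medium to about 80 to 100 mg/L, keeping it out of any −Ade plates. Wash those cells in sterile water before spotting to limit carryover. Extra adenine also helps before microscopy, because the pigment fluoresces.

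When picking, choose colonies typical of their plate. An occasional small white one among the pink is often a respiration-deficient petite and is best left behind.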